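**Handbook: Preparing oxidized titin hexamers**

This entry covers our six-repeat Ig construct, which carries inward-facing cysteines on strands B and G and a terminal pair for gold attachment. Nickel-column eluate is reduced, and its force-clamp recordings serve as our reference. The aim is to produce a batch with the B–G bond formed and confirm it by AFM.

Oxidize with copper and peroxide together, because days of peroxide alone can leave most buried pairs unlinked.

1. Remove reductants and EDTA, which oppose oxidation and sequester copper, respectively.
2. Incubate overnight in 1 mM CuCl₂ and 0.3% H₂O₂. Use room temperature if chilled aliquots lag.
3. Apply 20 mM TCEP for 30–60 minutes on ice, then gel-filter. This restores attachment thiols while the sheltered bond persists.
4. Confirm that 6 nm steps largely replace 26 nm steps, since these conditions are established for few domains.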